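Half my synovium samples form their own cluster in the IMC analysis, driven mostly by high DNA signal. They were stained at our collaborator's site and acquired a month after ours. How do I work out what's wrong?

My best bet is a batch difference in iridium staining. Site and acquisition date changed together, so you need to separate their effects.

First, recluster on lineage markers only, leaving out Ir191 and Ir193, which belong in segmentation and quality control. If the samples now mix and cell types look comparable, you may need nothing more. Otherwise, compare raw counts and mask overlays from both batches on the same display scale, and consider these causes in order:

1. The intercalator staining differed. Iridium will be much higher while antibody signals are similar or shifted inconsistently. Ask about stock concentration, dilution, incubation and washes. It comes as both 125 µM and 500 µM stocks, so the same dilution can give a fourfold difference in concentration.
2. Instrument sensitivity changed. Most channels will rise together, and the tuning reports should show a similar shift. Correct this by scaling to a shared control.
3. Section thickness or processing differed. Thicker sections can raise most signals and show more overlapping nuclei, while fixation and retrieval affect markers unevenly. Compare protocols, and recut if the difference is large.
4. Bright nuclei changed the segmentation. Look for larger or merged masks, then resegment with DNA normalized per image and export mean intensities.
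5. The tissue really differs. Lymphoid aggregates in synovium are densely nucleated, so check the H&E and compare like cells, such as sublining fibroblasts, across batches.

The quickest direct test is to acquire a fresh region from one slide of each batch in the same session. If the gap persists, it lies in the slides, and if it disappears, it came from acquisition.

For a remaining shift, try Harmony for clustering, but test expression on uncorrected values with batch as a covariate. Avoid dividing markers by DNA, which spreads the artifact to every channel. If site also coincides with disease group, correction cannot separate them, so restain spare sections from both groups together.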